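Quench between castings in iterative expansion microscopy

In mouse brain expanded through successive uncleaved gels, quenching between castings with ammonium persulfate (APS) and TEMED improves expansion fidelity, an observation that rests on bench experience rather than a quantified comparison. Each new gel is usually cast inside the previous one as though that gel were inert. A polymerized bis-acrylamide gel is not inert. Some cross-linker molecules react at only one of their two vinyl groups, leaving pendant groups that cannot be washed out and can join a later polymerization.

A workable procedure for a swellable, stabilizing, swellable series is as follows. Denature the sample in the first gel and expand it about fourfold in water. Incubate it in 0.2% APS and 0.2% TEMED in ultrapure water, without monomer, for 2.5 hours at 37 °C with gentle agitation. Wash in water for 30 minutes at 37 °C, then again at room temperature. Cast and wash the stabilizing gel, then repeat the quench and washes before casting the final gel. Treat these amounts as starting values, and allow about 3.5 hours per treatment.

Should a monomer soak set prematurely, check whether its well was also used for quenching. Initiator carry-over is a likely cause, and a fresh well is the first thing to try.

One possible explanation for the better fidelity is that radicals consume the leftover vinyl groups, keeping successive networks from bonding and restraining one another. Alternatively, warm persulfate and extra washing may loosen the gel or residual tissue. The treatment is useful under either explanation.

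For a different recipe or a disappointing result, split several first gels, give the pieces either APS and TEMED or equally warm water at both quench steps, and compare distortion and structural continuity blind after final expansion. Keep the step if treated pieces are better, and consider it optional for your recipe if they match.

The complete workflow, the triple-gel LICONN protocol, gives robust gels and roughly 15-fold expansion in mouse brain. It works across several brain regions, in 50-µm slices and, with slight adaptations, in 300-µm slices. Several immunolabels, applied after the first quench and post-fixed, remain usable after the second. In other tissues, cultured cells, cleavable gels or gels with other cross-linkers, quenching is untested, so assume neither benefit nor harmlessness.

When stacking uncleaved bis-acrylamide gels, quench and wash between every pair of castings by default.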